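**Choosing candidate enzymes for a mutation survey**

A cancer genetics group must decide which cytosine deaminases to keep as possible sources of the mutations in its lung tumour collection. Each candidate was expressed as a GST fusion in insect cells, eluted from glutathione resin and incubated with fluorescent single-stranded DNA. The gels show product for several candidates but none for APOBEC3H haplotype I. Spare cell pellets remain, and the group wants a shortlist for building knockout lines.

Keep haplotype I on the shortlist until it has been assayed on freshly washed glutathione beads. This fusion can lose all detectable activity on elution, so striking it off for a blank lane could discard a working enzyme.

Capture new protein and test it immediately, since even bound enzyme fades at 4°C. Wash with cold PBS containing 250 mM NaCl, first with 1% Triton X-100 and then without. Prepare a 50% slurry in 100 mM Tris pH 7.5, 100 mM NaCl, 10% glycerol, 1 µM ZnCl₂ and 5 mM DTT. Combine 18 µL with 2 µL of 1 µM fluorescent oligonucleotide whose only cytosine follows thymine, and keep it suspended for two hours at 37°C. Treat the supernatant with uracil DNA glycosylase, then alkali, and resolve it on a denaturing gel.

Cleavage that is absent from E56A catalytic mutant and glycosylase-free controls justifies retaining the candidate, although it does not prove a role in tumours. The elution loss is an unquantified observation for one construct, so check it by comparing equal amounts of bound and eluted protein from one batch.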